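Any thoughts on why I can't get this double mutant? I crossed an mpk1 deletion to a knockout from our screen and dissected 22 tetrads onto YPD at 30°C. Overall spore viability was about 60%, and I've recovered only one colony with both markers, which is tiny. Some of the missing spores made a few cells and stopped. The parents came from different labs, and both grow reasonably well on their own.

Most likely the double is synthetically lethal or very sick, and the spores are lysing. A few divisions followed by death is typical when a mutant depends on Mpk1 to cope with wall stress. You would expect about 22 doubles from 88 spores, so getting one is striking.

I would dissect another 20 to 30 tetrads onto YPD with 1 M sorbitol at 23 to 25°C, allowing five to seven days. Digest lightly and suspend the asci in sorbitol too. Keep any doubles on sorbitol, including during marker scoring, freeze them promptly, and then test them on plain YPD. Check your tiny survivor by PCR for both deletions and both wild-type alleles, since it could be aneuploid. Even a true double may carry a suppressor.

Background differences may be contributing, because losing only the doubles should leave 75% viability. SSD1 is a good suspect, as the defective allele in W303 worsens cell integrity mutants. Your existing plates are the quickest test: infer the dead spores' genotypes from their sisters and see whether wild types or singles are also dying. If so, dissect each parent crossed to the other's wild type, or remake both deletions in one background.

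Linkage is less likely and wouldn't explain the deaths, but check whether your gene is near MPK1 on chromosome VIII. Linkage would make wild-type spores as scarce as doubles.

If sorbitol fails, put MPK1 on a URA3 CEN plasmid into the diploid (it must be ura3/ura3), dissect, and test plasmid-bearing doubles on 5-FOA with and without sorbitol. Failure to grow when both singles do is good evidence of synthetic lethality.

Sorbitol rescue would fit either a weak wall or excess internal pressure, as in fps1 mutants, which retain glycerol. A Zymolyase assay on your single knockout is a useful start, since fast digestion favours the first and slow digestion should prompt a glycerol measurement.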